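A protein that loses a conserved RNA backbone contact can still give a pulldown band close to wild type, even when the mutation has a strong effect in cells. In the isolated helicase domain of human UPF1, the R843C mutant lacks an arginine at the edge of a long RNA-binding channel, yet it comes down with biotinylated RNA only slightly less well than wild type. Be alert whenever you count on one substitution in a large binding surface to remove a band. Expecting a faint band can leave you with a "non-binding" control that binds, or make you reject a sound experiment.

The likely explanation is that the channel's many other contacts compensate. Alternatively, the mutant may bind much more weakly, with the assay hiding the loss.

Either way, similar bands do not establish equal affinity, because binding saturates when concentrations are far above the dissociation constant, Kd. With total protein P and total RNA sites R, the fraction of protein bound is [S − sqrt(S² − 4PR)] / (2P), where S = P + R + Kd. With 1 µM protein and 2 µM sites, Kd values of 10 nM, 100 nM and 1 µM give about 99%, 92% and 59% bound. A tenfold loss of affinity from 10 nM is therefore nearly invisible before washing.

The band persists for this purified mutant domain on a short RNA, with micromolar reagents, moderate salt and no added ATP. The same may hold for the full-length protein, other conditions and other proteins with long binding channels.

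Results differ between labs, even for this mutant, so check your own system. Run wild-type and mutant pulldowns side by side, with the RNA, buffer and concentrations you plan to use. Include RNA-free beads, and compare recovery relative to input.

When you need a prediction for the loss of one peripheral contact among many, first try assuming a band near wild type. If the mutant's recovery proves similar to wild type and above background, treat binding as largely retained under those conditions, and measure Kd by gel-shift titration or biolayer interferometry before making any claim about affinity. Use the mutant as a non-binding control only if its recovery falls to background in your own assay.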